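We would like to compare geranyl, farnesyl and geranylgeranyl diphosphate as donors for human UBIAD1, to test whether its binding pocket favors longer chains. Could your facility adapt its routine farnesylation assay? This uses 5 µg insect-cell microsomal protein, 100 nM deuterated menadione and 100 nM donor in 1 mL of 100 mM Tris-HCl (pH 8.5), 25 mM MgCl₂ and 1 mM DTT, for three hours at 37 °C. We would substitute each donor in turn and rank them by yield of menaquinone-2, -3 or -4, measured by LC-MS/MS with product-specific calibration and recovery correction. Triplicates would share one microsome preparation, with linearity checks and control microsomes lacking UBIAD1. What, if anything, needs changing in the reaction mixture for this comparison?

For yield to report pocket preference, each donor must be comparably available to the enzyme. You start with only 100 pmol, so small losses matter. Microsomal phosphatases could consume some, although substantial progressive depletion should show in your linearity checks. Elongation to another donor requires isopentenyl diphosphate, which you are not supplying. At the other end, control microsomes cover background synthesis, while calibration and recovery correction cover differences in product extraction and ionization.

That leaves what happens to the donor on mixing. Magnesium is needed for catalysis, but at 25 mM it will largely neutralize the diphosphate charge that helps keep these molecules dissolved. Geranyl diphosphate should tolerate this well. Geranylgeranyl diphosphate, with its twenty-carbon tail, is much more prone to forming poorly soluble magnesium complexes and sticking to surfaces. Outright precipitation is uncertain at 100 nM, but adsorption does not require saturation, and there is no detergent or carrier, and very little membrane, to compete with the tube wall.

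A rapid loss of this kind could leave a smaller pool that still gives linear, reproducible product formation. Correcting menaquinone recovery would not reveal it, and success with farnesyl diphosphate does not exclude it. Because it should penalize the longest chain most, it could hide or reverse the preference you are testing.

Still, I have not shown that any such loss occurs, and equal availability would not prove the buffer neutral. Magnesium participates in donor binding too. What you need to learn is how each donor's yield depends on it, because a concentration inherited from a farnesylation assay has been validated for only one of the three.

Nothing in your recipe predicts those dependences. It took experiments to find, on evidence that is still limited, that, in insect-cell microsomes, they tend to run in opposite directions. Geranyl and farnesyl diphosphate give more product as MgCl₂ rises toward 30 mM, while geranylgeranyl diphosphate gives most when none is added, perhaps managing on the traces in the membranes. Why this happens remains uncertain, and not every laboratory finds the inhibition, so treat it as a risk to test in your own material.

I would make magnesium a variable, assaying each donor with 0, 0.1, 1, 10 and 30 mM added MgCl₂ from your shared preparation. Present the three curves together, so that the donors can be compared in the same buffer and under their own best conditions. Claim a general preference for longer chains only if it survives both comparisons.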